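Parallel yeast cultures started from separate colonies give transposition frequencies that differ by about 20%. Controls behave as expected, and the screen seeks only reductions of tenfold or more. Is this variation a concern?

No, a 20% spread is good reproducibility for a transposition assay, and with your controls behaving you can go ahead with the screen. A tenfold reduction leaves a mutant at 10% of wild type, far outside that variation. Counting alone gives a standard deviation of about 10% on a plate of 100 colonies, and small differences in dilution, growth and induction easily explain the rest.

For the first pass, two independent colonies or transformants per strain are enough. Include wild type and a negative control in every batch, and express each frequency relative to that day's wild type, since absolute values tend to move more between days than within them. Keep induction time and temperature consistent, particularly if you use Ty1, which is very temperature sensitive.

Plate enough cells to give roughly 100 to 200 colonies for wild type, so that a tenfold reduction still gives 10 to 20. Calculate frequencies per viable cell so that poor growers don't become false hits, and record empty plates as below the detection limit. I would keep anything down fivefold or more, to avoid losing real hits near the cutoff, and retest those from three or four fresh colonies.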